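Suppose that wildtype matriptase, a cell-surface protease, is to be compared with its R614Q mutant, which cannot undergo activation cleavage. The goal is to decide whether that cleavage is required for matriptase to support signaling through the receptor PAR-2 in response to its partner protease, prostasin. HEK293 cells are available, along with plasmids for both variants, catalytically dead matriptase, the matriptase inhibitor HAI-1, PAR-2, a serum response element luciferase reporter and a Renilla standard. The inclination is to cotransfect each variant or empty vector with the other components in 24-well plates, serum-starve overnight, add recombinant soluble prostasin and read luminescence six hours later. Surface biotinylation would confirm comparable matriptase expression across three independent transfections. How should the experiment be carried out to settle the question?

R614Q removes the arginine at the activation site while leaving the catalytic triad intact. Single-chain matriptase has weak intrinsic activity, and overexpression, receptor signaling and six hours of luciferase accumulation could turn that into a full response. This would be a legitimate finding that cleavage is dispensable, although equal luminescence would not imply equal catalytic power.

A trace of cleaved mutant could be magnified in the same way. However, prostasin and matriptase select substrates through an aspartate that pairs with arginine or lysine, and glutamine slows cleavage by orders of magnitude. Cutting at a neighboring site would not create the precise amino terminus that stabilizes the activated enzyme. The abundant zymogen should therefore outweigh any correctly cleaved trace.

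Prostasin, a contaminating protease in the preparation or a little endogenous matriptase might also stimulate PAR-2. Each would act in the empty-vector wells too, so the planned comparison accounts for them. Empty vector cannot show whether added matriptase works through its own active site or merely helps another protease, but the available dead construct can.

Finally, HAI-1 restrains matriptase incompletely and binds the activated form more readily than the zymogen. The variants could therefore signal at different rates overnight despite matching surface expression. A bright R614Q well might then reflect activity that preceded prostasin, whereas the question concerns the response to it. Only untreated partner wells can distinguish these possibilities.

These controls make a positive result interpretable, but what would a negative one mean? Matriptase sits on the cell surface, as native prostasin does, yet here its partner arrives diluted in the medium. A silent mutant might need either cleavage or a partner in its own membrane, and a responsive wildtype cannot distinguish the two. No argument from the stated facts establishes which applies. In the limited experiments available, however, R614Q fails to respond to soluble prostasin and approaches wildtype signaling when the anchored form is coexpressed, although the anchor itself is only the suspected cause.

Prostasin should thus be supplied by cotransfecting 100 ng of a plasmid for the full-length, active protein, with HAI-1 held constant and luminescence read after overnight starvation. Test both variants, dead matriptase and empty vector, retaining the planned replication and surface measurements. Include matched wells without prostasin to measure basal activity, and wells with inactive S238A prostasin to test dependence on its catalysis. R614Q will probably signal while dead matriptase does not, establishing that cleavage is unnecessary in this system.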